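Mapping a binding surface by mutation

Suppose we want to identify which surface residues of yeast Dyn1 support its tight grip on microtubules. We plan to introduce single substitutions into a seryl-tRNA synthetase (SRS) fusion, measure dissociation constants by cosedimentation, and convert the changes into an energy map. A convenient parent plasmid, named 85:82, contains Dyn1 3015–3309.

The parent determines which state the map describes. This one is misnamed: four extra residues put its stalk in the weak 89:82 register, so every substitution would be measured against weak binding. Dyn1 3097–3220 grafted onto SRS's own coiled coil binds roughly ninefold more tightly and is the appropriate parent. Questions involving the native stalk instead call for 3019–3309, disulfide-linked through K3077C/A3250C and handled without reducing agents. For the surface map, make each substitution in the graft and compare its dissociation constant with that of the unmutated graft.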